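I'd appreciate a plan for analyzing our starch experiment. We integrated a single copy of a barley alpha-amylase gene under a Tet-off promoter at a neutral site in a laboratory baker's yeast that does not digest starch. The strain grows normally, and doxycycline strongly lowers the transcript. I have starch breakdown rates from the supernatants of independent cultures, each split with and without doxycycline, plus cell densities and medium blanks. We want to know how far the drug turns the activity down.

Your treated and untreated cultures are the right comparison.

That design can mislead when Tet-off replaces the promoter of one of the organism's own genes and the untreated strain stands in for wild type. Losing native regulation can cause a defect before repression, even with normal growth and transcript, so the phenotype must be checked against the parent and a native-promoter add-back. Your gene comes from barley and was added at a neutral site. No yeast gene has lost its promoter or an allele, and there is no native activity for the untreated strain to fall short of.

Go ahead with the data you have. Subtract the matching medium blank from each rate, make sure the readings lie in the assay's linear range, and divide by cell density. For each split culture, divide the doxycycline value by the untreated value. Report the geometric mean of those ratios with its confidence interval. The percentage reduction is 100 × (1 − ratio). State the dose and sampling time, because enzyme made before repression can persist in the medium.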